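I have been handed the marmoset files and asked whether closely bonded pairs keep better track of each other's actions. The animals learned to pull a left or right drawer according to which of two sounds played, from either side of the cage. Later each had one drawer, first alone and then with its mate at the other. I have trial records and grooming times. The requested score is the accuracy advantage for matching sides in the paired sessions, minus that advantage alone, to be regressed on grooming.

That score depends on the solo sessions measuring something. These animals were taught which drawer to pull, but never to leave one alone. If they pull every time, balanced trials give 50% at both compatibility levels. I would be subtracting a forced zero and calling the entire paired effect social, when it might be an ordinary spatial bias. Grooming has to wait while I do the following.

1. For each animal and condition, paired sessions included, I will tabulate absolute accuracy and the pull rates on go trials (H) and no-go trials (F). With equal numbers of each, accuracy is (H + 1 − F)/2. If H clearly exceeds F, I can skip retraining. If both are near one, the baseline is uninformative.

2. In that case I will train withholding with a central speaker, starting with forced-correct trials, then allowing errors and rewarding both correct pulls and correct waits.

3. I will stretch the wait from about one second to the full test window, advancing after 80% correct in two consecutive 40-trial blocks.

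4. Each session will require a refresher score of eight out of ten, and I will confirm that withholding survives during testing.

5. I will run solo sessions with and without rewards for withholding, in counterbalanced order. The rewarded version matches a paired task in which the mate's correct pull feeds both.

6. I will collect the other conditions afresh and fit a binomial mixed model with compatibility, condition and their interaction.

If the effect now appears alone, it does not require a mate. Pulling is directional and might contribute, so a single button is worth considering. If the effect stays confined to pairs, I still need a matched nonsocial control for spatial referencing.

Evidence on retraining is thin, labs disagree, and earlier training could carry over, so I must see what our animals do. If the baseline fails and retesting is impossible, I will report that these scores cannot establish co-representation, though marmosets may still have it.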